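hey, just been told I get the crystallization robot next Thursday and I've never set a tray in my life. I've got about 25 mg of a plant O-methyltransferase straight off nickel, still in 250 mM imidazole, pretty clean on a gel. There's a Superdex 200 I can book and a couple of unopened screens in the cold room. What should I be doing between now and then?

Book the Superdex for today or tomorrow, because proteins often precipitate sitting in imidazole. You have plenty, as a 96-condition screen takes only about 0.3 mg.

1. Spin the sample and run it in 20 mM HEPES pH 7.5, 150 mM NaCl and 0.5 mM TCEP. Load up to 5 mL on a 16/600 column, or 0.5 mL per run on a 10/300. If the column is busy, dialyse into that buffer tonight. Leave the tag on for now.
2. Check fractions on a gel and pool the main peak, avoiding the void. Many plant O-methyltransferases are dimers, so expect that size. If you get distinct monomer and dimer peaks, freeze them separately that day and screen both, since only one may crystallize.
3. Concentrate to about 10 mg/mL, mixing between short spins. If it clouds, stop and try 300 mM NaCl with 5% glycerol.
4. Flash freeze 50 µL aliquots and test thaw one. Keep some in the fridge as a backup.
5. Order SAH, which often helps methyltransferases crystallize. Ask the robot's owner about plates, seals and a practice run with water.
6. Bring the screens to room temperature on Wednesday, and spin them before unsealing.

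On Thursday, spin the protein for ten minutes and set both screens with and without 1 to 2 mM SAH, using 200 nL protein plus 200 nL reservoir. Seal immediately, store at 20 °C and look on days 1, 3, 7 and 14. If nearly all drops stay clear, double the protein concentration.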